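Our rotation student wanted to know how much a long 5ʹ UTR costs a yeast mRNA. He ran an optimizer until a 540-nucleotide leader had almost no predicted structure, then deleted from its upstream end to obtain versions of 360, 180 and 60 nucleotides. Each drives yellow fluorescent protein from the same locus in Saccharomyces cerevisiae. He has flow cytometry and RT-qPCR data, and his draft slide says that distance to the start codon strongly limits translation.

That conclusion could blame distance for repression caused by sequence. An optimizer avoids pairing by skewing composition, which can enrich short cytosine-rich motifs that inhibit initiation. A motif's expected count is about the length multiplied by the product of its base frequencies, so his longest leader could carry nine times as many as his shortest at identical composition. His deletions also give every construct a different site for ribosome recruitment.

I would rebuild the series as follows, taking most care over the first two steps.

1. Ban known repressive motifs and upstream start codons everywhere, including fixed ends and junctions. If no motif list is available, ban adjacent cytosines, an untested shortcut that removes the implicated motifs.
2. Give every construct the same first 45 or so nucleotides, about what the initiation complex covers, and the same start codon context. Vary only the middle.
3. Mutate and select the longest leader repeatedly, penalizing pairing and rewarding varied short subsequences. Use partition function probabilities for the entire mRNA, continue until the leader is almost wholly unpaired, and recheck each shorter version.
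4. Tabulate motifs and composition by length. Include adenine-rich tracts, whose mild enhancement could hide a cost.
5. Design another 360-nucleotide leader independently, about as similar to the first as shuffled copies are. Matching expression argues against quirks, though it cannot reveal shared design biases.
6. Put a stable 20-base-pair hairpin far from the cap in one control. Expect output to fall about tenfold or more if initiation requires scanning.
7. Confirm transcript starts, then plot protein per mRNA.

He should provisionally expect to lose about half between 50 and 500 nucleotides, a guide based on just one reporter under normal growth. A much steeper fall, plateau or rebound means searching the added segments for motifs and redesigning them at constant length before making claims about scanning.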